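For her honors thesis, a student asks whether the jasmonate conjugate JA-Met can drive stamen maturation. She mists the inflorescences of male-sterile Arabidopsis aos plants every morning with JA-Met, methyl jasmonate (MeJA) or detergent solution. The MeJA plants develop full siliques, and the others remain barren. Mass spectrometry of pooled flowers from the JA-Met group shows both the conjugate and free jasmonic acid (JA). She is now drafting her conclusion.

**Question 1. Can she conclude that JA-Met arrived but was inactive?**

No. The proven hormone JA-Ile also gives almost no seed when sprayed, so sterility is expected whether JA-Met is active or not. Even free JA performs badly. Volatile MeJA demonstrates that the plants can respond, but says nothing about whether a polar conjugate enters closed buds in time. Her spectra cannot locate anything within responsive anthers. Indeed, treated flowers can contain about as much JA-Ile as wild type and still be sterile. She lacks the decisive control, which is rescue by identically delivered JA-Ile.

**Question 2. How should she redo the work?**

She should begin with two weeks of daily sprays on at least six plants per treatment, comparing 500 µM JA-Ile, 0.1% Tween-20 vehicle and 440 µM MeJA, the last housed apart. Evidence for the delivery problem is slim and indirect, and this pilot checks it locally.

If JA-Ile fails, dipping or a 1 mM dose offers little hope. She could explore dosing inside buds or COI1–JAZ binding with several JAZ partners, although neither is an established remedy.

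After obtaining repeatable JA-Ile rescue, she should apply JA-Met and all three controls that way to both aos and aos gh3.10 jar1. She should confirm the latter's lack of detectable JA-Ile by LC-MS against extraction blanks and untreated aos. Her tables should give the number of plants responding and siliques on each, discounting unrepeated singles.

**Question 3. What would each outcome mean?**

Barren MeJA-treated aos plants call for troubleshooting. Failure of both conjugates settles nothing. Success with JA-Ile but not JA-Met means weaker activity or poorer delivery. If JA-Met rescues only aos, its released JA was probably converted to JA-Ile. If it also rescues the triple mutant, JA-Ile is probably unnecessary, but a different metabolite might act, since MeJA can weakly rescue that line too.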